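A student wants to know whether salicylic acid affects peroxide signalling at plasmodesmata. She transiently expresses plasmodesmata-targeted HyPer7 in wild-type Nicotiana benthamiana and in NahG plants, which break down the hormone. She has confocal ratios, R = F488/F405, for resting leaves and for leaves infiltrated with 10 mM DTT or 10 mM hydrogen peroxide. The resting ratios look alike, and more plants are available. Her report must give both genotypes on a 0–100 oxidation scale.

**Question 1. Can each genotype's DTT ratio serve as its zero?**

It can only after checking. In salicylic-acid-depleted leaves, DTT can oxidise HyPer7, probably because reductive stress provokes peroxide production. Normal resting ratios give no warning. Suppose both genotypes rest at 1.2 with a maximum of 3.0. A floor of 0.8 gives 18%, whereas a false floor of 1.5 gives −20%, creating a difference from identical leaves.

She should compare 10 mM DTT with mock infiltration at three minutes in every genotype, compartment and condition. Wherever DTT fails to lower R, she must reject it, even if the reading is stable. Evidence for the reversal covers one species and one dose, so this direct check matters.

**Question 2. How should she obtain trustworthy endpoints?**

She should co-express ascorbate peroxidase (APX) targeted to plasmodesmata and verify, in each genotype, that it lowers R against a control lacking the enzyme. Rmin comes from whichever single treatment reproducibly lowers R most. DTT remains acceptable where it matches APX, but the two must never be combined, because adding DTT to APX-expressing tissue can raise R.

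Rmax comes from 10 mM peroxide in tissue without added APX, which would suppress the response. She should confirm saturation in each group with a 0.1–10 mM series and read at about three minutes, since oxidation can fade within ten.

If NahG has no valid minimum and the maxima are similar, she should apply wild-type endpoints to both genotypes, matching sensor, leaf stage and imaging settings, and label the scale wild-type-referenced. If the maxima differ, she should report ratios relative to wild-type mock.

**Question 3. What does she calculate and check?**

She calculates 100 × (R − Rmin)/(Rmax − Rmin). This operational index does not give peroxide concentration, and a true oxidised fraction would also need complete endpoints and correction for changing 405 nm brightness. Mean resting ratios should lie between the endpoints. Any genotype difference should also appear in the raw ratios; otherwise, the references are suspect.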